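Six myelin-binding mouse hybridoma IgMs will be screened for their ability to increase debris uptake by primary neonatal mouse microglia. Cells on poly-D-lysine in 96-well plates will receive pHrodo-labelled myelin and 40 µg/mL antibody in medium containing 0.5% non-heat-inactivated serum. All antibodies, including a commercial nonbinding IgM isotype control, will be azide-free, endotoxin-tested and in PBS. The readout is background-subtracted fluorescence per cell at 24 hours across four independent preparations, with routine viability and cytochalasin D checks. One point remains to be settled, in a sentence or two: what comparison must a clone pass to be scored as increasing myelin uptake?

The natural comparison is each clone against the nonbinding IgM, so the scoring rule depends on whether a gap between them could arise without any rise in uptake. Azide, endotoxin and buffer are already accounted for. Unequal survival is covered by the viability checks and by expressing fluorescence per cell.

A multivalent antibody can also clump myelin and hold it against the cell surface, which the isotype cannot do. However, pHrodo is dim until acidified, and cytochalasin D will expose signal that does not require engulfment. Complement in the unheated serum may likewise favour the binding clones, but opsonisation is a legitimate way for an IgM to promote uptake. Neither consideration alters the rule for a screen that makes no claim about mechanism.

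The remaining question is whether the isotype represents untreated uptake. It is a single commercial protein with its own purification and storage history, and failure to bind myelin does not establish that it is inert. Medium with 0.5% serum contains only about 200 to 300 µg/mL protein, so 40 µg/mL IgM is a substantial addition. Aggregates in that preparation could consume the scarce complement or alter microglial behaviour over 24 hours without reducing viability. If the isotype depressed uptake, all six clones could appear active while doing nothing, and four cell preparations would simply reproduce the error. Such suppression is only a risk, but detecting it costs a few wells. Comparison with PBS alone would also be insufficient, since it would credit a clone with any general stimulation by IgM.

A clone will therefore be scored as increasing uptake only if its fluorescence per cell exceeds both the isotype control and a myelin-plus-PBS control on the same plate, analysed with the four preparations as paired replicates and with correction for testing six clones. This rule supports the stated claim with good confidence, whichever way the isotype behaves.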